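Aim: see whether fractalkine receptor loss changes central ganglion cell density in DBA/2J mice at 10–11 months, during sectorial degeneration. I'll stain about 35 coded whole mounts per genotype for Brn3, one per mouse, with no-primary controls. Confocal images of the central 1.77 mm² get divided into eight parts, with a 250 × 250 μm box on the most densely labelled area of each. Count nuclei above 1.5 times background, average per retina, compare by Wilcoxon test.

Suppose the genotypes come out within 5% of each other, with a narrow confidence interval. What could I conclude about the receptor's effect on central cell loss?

Each box covers a little over a quarter of its eighth, and it goes wherever labelling is densest. In sectorial degeneration, that steers counting towards surviving patches. An eighth could lose half its cells and still supply a nearly normal box, with loss registering mainly when little healthy tissue remains. Coding and using the same rule for both genotypes won't fix this, because the worse-affected genotype has more loss hidden. The narrow interval only makes this biased measure precise.

I could conclude that the best-preserved central patches have similar Brn3-positive density, but not that the receptor leaves central cell loss unchanged. For that, I need to recount the whole imaged area or use randomly placed boxes.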